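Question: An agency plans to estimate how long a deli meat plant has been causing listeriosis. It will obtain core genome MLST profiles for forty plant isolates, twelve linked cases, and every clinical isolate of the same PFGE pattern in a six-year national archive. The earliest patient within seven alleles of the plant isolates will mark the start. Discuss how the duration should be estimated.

Model answer: The estimate rests on a single extreme member of a group whose boundary is set by similarity alone. Such a boundary leaks when relatives of the group exist elsewhere. True members accumulate changes unevenly, so a little-changed cousin can lie nearer to many of them than their own most divergent sibling does.

A national archive may well contain such cousins, acquired from other producers. Admitting just one early patient would lengthen the apparent outbreak, perhaps by years, and blame the plant for illness that it never caused.

The starting case must therefore be chosen by clade, because both the cutoff and UPGMA can admit an unrelated isolate. Add known unrelated PFGE matches and an outgroup, then construct a rooted neighbor-joining tree from assembly-based or combined calls, avoiding assembly-free calls alone. Confirm with whole-genome SNPs: map to a close, preferably closed genome, filter out variants occurring three or more to 1,000 bases, and build a bootstrapped maximum likelihood tree. Measure the duration from the earliest patient who remains in the clade of plant isolates and linked cases, and whose exposure history is compatible.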